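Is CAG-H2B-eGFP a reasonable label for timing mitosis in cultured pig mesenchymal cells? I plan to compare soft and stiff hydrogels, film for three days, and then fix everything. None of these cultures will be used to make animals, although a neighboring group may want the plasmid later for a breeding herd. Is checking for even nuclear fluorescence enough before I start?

Yes, that construct is appropriate for short-term labeling of cultured mesenchymal cells, and early screening is the right way to confirm uniform nuclear signal. Check that you can follow chromosomes through division, then film.

Your neighbors face a different decision. Pigs with randomly integrated CAG-H2B-eGFP, in a construct including interferon-β matrix attachment regions and PGK-puro, can pass that same screen and then develop disabling tremor, ataxia and lameness at three to five months old. It isn't settled whether excess fusion protein or the accompanying elements do the damage. A late neurological disease can't arise in your three-day cultures.

For a herd, they should omit CAG and those elements and target IRES-H2B-eGFP to the 3′ untranslated region of a single ACTB allele. The resulting pigs are fertile and lack the disease through at least two years. Their cells are about half as bright in culture, which suffices for chromosome imaging. Founders still need following into adulthood before expansion.

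Pass that design on to your neighbors, and keep CAG for your hydrogels.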